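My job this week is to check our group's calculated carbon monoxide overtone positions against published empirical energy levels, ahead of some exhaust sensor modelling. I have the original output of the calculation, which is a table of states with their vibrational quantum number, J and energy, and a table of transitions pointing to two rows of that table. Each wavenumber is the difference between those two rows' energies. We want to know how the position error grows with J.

In compiled databases, upper J often rests on a P/Q/R letter, which can be wrong even when position, intensity and lower state are right. With such a file, I would identify lines in the parent list by those three quantities before trusting the labels. Here, though, I hold the parent calculation itself. Upper J comes from the same row as the energy that fixes the position, so there is no separate letter to go wrong. I'll join directly on quantum numbers, without a wavenumber window, and plot the residuals against J.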